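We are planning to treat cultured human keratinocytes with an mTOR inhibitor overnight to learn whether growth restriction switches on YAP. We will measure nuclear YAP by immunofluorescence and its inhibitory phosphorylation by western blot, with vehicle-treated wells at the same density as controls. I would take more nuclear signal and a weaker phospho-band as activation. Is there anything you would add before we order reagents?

Add a measurement of YAP-dependent transcription. In the Drosophila wing pouch, genetic TOR inhibition makes Yorkie, the fly counterpart of YAP, more nuclear and less phosphorylated while its targets fall. Both of your assays would call that activation. The pattern is not evident even in fly eye or leg discs, so it is a reason to check your keratinocytes and does not predict their behavior.

Choose several transcriptional readouts, such as a TEAD-responsive reporter and the CCN1 and CCN2 transcripts. Favor RNA measurements, including for the reporter, because mTOR inhibition affects translation. Run vehicle, inhibitor, control siRNA and YAP siRNA in parallel at matched density and timing, and confirm the knockdown. Keep only readouts that decline when YAP is depleted. Collect your images and blots from sister wells.

A rise in the validated readouts would support activation, while a fall would point to reduced output however nuclear YAP looks. Order the siRNA and transcription assays now, and claim activation only if they agree with the staining.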